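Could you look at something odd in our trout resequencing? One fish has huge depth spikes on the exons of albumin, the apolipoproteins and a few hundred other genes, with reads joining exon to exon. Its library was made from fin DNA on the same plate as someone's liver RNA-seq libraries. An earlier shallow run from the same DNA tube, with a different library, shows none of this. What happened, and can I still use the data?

Your fish's data almost certainly contain reads from the liver RNA-seq libraries. Albumin and apolipoproteins are among the most abundant liver transcripts, and the exon-to-exon reads are spliced cDNA. The clean earlier run argues against both real retrocopies and a DNA tube that was contaminated from the start. The data are probably usable after masking.

The likeliest route is carryover between wells during library preparation, followed by an index clash or index hopping if the libraries shared a lane. Check the plate map and sample sheet first. If they were never sequenced together, the contamination was physical. If they were, look for a liver library sharing one or both indexes with your fish. Count junction reads at albumin in all your other samples too, since hopping usually touches several and mild contamination is easy to miss.

To rescue the data, align this fish's reads with a splice-aware aligner such as STAR or HISAT2 to identify the affected genes. Mask their exons, including UTRs, with about 150 bp either side. Better still, build the mask from everything appreciably covered in your colleague's liver data. Removing only the spliced reads isn't enough, because cDNA reads lying within an exon look genomic and can bring in another animal's alleles. For comparisons of diversity between fish, apply the same mask to all of them.

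Then compare heterozygosity and allele balance outside the mask with your other samples. If they look normal, keep the fish for population structure, relatedness and other genome-wide work. Leave it out of copy number, structural variant and coding variant analyses at the affected genes.

If those genes matter to your question, or the remaining genotypes look mixed, make a new library from the same DNA with unique dual indexes. Resequencing the existing library only helps if the problem arose in pooling or sequencing. Let the RNA-seq owner know as well, as material may have moved in both directions.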